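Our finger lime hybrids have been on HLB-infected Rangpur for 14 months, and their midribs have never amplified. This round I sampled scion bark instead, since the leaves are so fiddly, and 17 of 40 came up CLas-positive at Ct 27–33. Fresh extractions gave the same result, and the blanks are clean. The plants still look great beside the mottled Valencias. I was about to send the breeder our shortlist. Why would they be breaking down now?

They probably aren't breaking down. You changed the tissue, and the bark may have been positive all along. Infected Rangpur continually supplies CLas to the connected phloem, so even a resistant scion can carry detectable DNA in its stem while its leaves stay negative. This is commonest near the union but can reach the shoot tip, occasionally as strongly as in sweet orange. That alone doesn't show the bacteria are multiplying there, or even alive.

The next possibility is Rangpur material in the samples, either from cutting too near the union or from sap on the blade. Re-extracting the same piece would reproduce that, with clean blanks. Less likely are a slow systemic infection only now becoming detectable, or off-target amplification from bark.

To separate these, take about six positive plants, three negatives and two Valencias. On the same day, collect mature midribs, scion bark at roughly 5, 15 and 30 cm above the union, and rootstock bark. Work from the top down with a fresh blade for each cut, use equal tissue weights, and run COX alongside. Include bark from unexposed hybrids if you have any.

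A signal that fades with height, with leaves still negative, points to supply from the rootstock. Reproducibly positive leaves indicate systemic infection, but strong signal in distant bark doesn't settle it. If the positives vanish, suspect the original sampling, and if unexposed bark amplifies, check with a second target such as nrdB. Also look at where you cut the original 40, since height alone could explain the split, and confirm that the 23 negatives have infected rootstocks.

I'd still send the shortlist, marked provisional and described as "symptom-free and leaf-negative on infected Rangpur, with CLas DNA in scion bark of 17 of 40 plants at 14 months." Don't drop lines on bark Ct alone, and go back to monitoring midribs, since low-level infection remains possible. For the finalists, graft apical budwood onto clean sweet orange and test the recipients' leaves at 12 and 24 months. After taking that wood, cut the scions back to 5 cm above the union to draw bacteria into regrowth, and test the new leaves after 30 days. Keep lines that stay negative in these tests while Valencias treated alike come up positive. Meanwhile, any budwood for the breeder should come from clean mother plants.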